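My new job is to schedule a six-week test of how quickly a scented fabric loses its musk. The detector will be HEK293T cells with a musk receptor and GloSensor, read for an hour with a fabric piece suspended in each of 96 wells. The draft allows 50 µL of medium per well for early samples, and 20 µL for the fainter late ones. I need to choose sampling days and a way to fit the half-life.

A decay curve only makes sense if the detector has the same sensitivity throughout, and this one gets different working conditions halfway along. Presumably the idea is to concentrate a faint stimulus. But when the detector is alive, its fluid is more than a diluent, and reducing it may change how well the thing responds. A change made partway through a series then gets read as an effect of time.

Which way would it go here? On diffusion alone I'd guess that the late samples get a boost. The known behavior of this assay is the reverse, even for a hydrophobic musk. Perhaps the cells suffer from water loss, or perhaps they lack substrate. Either way, my late points would fall too low, and I'd report too short a half-life.

Dropping from 50 to 20 µL cuts the peak to about a third, which would look like more than one extra halving of the scent. I won't try to correct for that with a factor borrowed from another setup. I'll budget 50 µL for every well on every date, sample weekly, and include fresh musk standards each time. I'll fit the decay after subtracting unstimulated wells and converting through those standards, all held at the same 50 µL.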